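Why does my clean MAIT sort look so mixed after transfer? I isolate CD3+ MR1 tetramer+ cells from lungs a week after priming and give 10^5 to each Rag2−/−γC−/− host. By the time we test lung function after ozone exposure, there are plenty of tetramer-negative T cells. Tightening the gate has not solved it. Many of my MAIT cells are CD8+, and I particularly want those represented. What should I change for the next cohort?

Give each recipient 0.1 mg of anti-CD4 plus 0.1 mg of anti-CD8 intraperitoneally two days after transfer, repeat once on day 5 or 6, and give no more. Hold off on ozone until at least two weeks after transfer.

That probably sounds like a way to destroy the very cells you want. However, after this brief course the graft settles at nearly its usual MAIT frequency, with CD8+, CD4+ and double-negative cells in approximately wild-type proportions. Conventional T cells fall below detection. The reason for the difference has not been established. Tighter gating falls short because even a few stray cells multiply extensively in an empty host.

The evidence is narrow and does not exclude a temporary dip, so run a pilot with and without antibodies. Compare absolute MAIT counts, and check the subsets against your input. Should CD8 staining vanish, rule out leftover antibody blocking your stain before concluding that the cells are gone.

Also expose some mice given antibodies alone, since lung function needs its own control. Revalidate if you change clones, extend dosing or sample sooner.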